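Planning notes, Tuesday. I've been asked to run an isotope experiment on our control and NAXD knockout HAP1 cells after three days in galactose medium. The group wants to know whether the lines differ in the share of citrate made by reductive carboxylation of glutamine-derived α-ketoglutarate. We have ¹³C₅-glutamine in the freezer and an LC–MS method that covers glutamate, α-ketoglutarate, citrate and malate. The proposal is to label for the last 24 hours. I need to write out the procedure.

These cells and this medium make me think about tracer choice. If I were comparing serine synthesis, a day of glutamine would put only limited label into 3-phosphoglycerate, and I would give a 10- or 30-minute pulse of [U-¹³C₆]glucose. But my readout is citrate. Glutamine gets there through glutamate and α-ketoglutarate without passing through 3-phosphoglycerate, and glutamine's carbon is exactly what I've been asked to follow. The proposed tracer is right.

1. I'll seed replicate six-well plates in IMDM with 250,000 control or 500,000 knockout cells per well, so that the numbers match at harvest.
2. After 24 hours, I'll wash with warm PBS and change to glucose-free DMEM containing 25 mM galactose, 4 mM glutamine and 10% fetal bovine serum.
3. After 48 hours on galactose, I'll replace the medium with the same recipe made with 4 mM ¹³C₅-glutamine in place of the ordinary glutamine.
4. A day later, I'll wash quickly with PBS, extract with 4:1 methanol/water at −20 °C, spin out the debris and run the supernatants.
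5. I'll integrate every isotopologue of the four metabolites and correct for natural abundance.
6. I'll calculate the citrate M+5 fraction as M+5 divided by the sum of M+0 through M+6. Reductive carboxylation keeps all five labeled carbons of α-ketoglutarate, while the first oxidative turn gives M+4 citrate, so I'll calculate that fraction too.
7. I'll tabulate both beside the α-ketoglutarate M+5 fraction, as usual, and compare the lines across biological replicates.

The figure will show citrate M+5 for each line, described as a fraction of the citrate pool. I'll thaw the labeled glutamine and go ahead with the 24-hour labeling as proposed.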